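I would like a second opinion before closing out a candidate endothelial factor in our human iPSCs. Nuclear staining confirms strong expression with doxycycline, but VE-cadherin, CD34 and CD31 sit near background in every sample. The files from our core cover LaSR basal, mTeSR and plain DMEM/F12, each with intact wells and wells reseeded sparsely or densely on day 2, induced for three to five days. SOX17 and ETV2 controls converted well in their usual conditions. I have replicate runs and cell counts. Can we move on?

Flow percentages like these arise from the combined action of a factor and the culture in which it is induced. That makes a low value unreliable when it comes from one base medium or from unpassaged wells alone. SOX17 can depend heavily on sparse replating, and ETV2 on the medium. Your files already span those conditions, along with density and induction length, and the protein is present. The straightforward reading therefore holds, and you can set this candidate aside.

I would finish the analysis as follows.

1. Gate live single cells consistently across the files. Compare each sample with its staining controls, and use the SOX17 and ETV2 samples to confirm where true positives fall.
2. Report the three markers in separate columns, showing every replicate. This lets readers see that a double-positive gate has not concealed a response in one marker.
3. Calculate yield per starting cell as (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells). Use 1 as the replated fraction for intact wells. Treat values derived from background staining as background.
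4. Place the candidate's results beside those of the two control factors, and rank them normally. Do not chase whichever single well happens to be highest, since some scatter is expected among so many samples.
5. File the nuclear staining with the flow data, and record that the factor gave no appreciable endothelial conversion on its own in this line under the listed conditions. That wording matches what you tested.
6. Store the construct and put your effort into the factors that worked. Repeat those in another line, then assess acetylated LDL uptake, tube formation and the ICAM1 response to TNF-α.

You do not need another round of culture optimization to make this decision.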